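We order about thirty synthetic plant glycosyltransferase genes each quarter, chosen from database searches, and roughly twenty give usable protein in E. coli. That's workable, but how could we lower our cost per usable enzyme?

Two in three is already good for plant glycosyltransferases, so I'd cut the price per gene first. If you buy cloned genes, switch to fragments and use Golden Gate assembly into one vector, sequencing two colonies each. Compare quotes with your labour included.

Before ordering, align candidates against characterised relatives and check their AlphaFold models. Drop truncated or mispredicted sequences, which are common in plant databases, and trim predicted targeting peptides or membrane anchors.

Then give the ten failures one rescue round in deep-well plates, using an MBP or SUMO fusion at 16 to 18 °C, with and without GroEL/ES. Compatible overhangs let you reuse the same DNA, and recovering four would cut synthesis cost per usable enzyme by a sixth.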